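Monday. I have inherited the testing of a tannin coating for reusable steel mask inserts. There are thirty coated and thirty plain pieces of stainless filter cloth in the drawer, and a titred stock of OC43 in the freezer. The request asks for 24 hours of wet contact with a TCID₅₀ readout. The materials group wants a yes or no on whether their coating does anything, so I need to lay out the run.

The natural first move is to run plain against coated and subtract. But that only tells me whether tannin beats steel. Wet stainless filter can take four or five logs off recoverable OC43 in a day, so I could get zero from a good coating. I can't assume our cloth does this, since the evidence is narrow.

A time-zero recovery won't settle it alone, because it lumps decay together with the metal's effect. I'll add three empty sterile plastic dishes with the same inoculum, film, hours and rinse. In mean log₁₀ titres per cm², time zero minus plastic gives me decay, and plastic minus plain gives me the steel's effect. I'll report plain minus coated as usual, and flag plastic minus coated as a nonstandard figure for the entire insert.

If the steel is active, I need conditions where it isn't. I'll dry 75 µL on 2.5 cm squares and plastic, open in the safety cabinet for roughly three hours, then recover and titrate. If plain tracks plastic there, plain minus coated belongs to the coating.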